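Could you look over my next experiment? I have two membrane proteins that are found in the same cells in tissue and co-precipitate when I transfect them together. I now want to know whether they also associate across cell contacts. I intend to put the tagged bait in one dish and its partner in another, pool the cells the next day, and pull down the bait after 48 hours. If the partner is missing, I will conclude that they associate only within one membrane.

Giving each population one protein is the usual design, but the bait may need partner in its own membrane to capture more from a neighbour. Every replicate would then be falsely negative. Keep your mix, and add one in which cells expressing bait plus Myc-tagged partner meet cells expressing only HA-tagged partner. Precipitate the bait and blot for HA, which only neighbours can supply. The signal must exceed controls lacking bait, lacking HA partner, and combining separately prepared lysates. Nobody knows how common this requirement is, so compare both mixes before concluding.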